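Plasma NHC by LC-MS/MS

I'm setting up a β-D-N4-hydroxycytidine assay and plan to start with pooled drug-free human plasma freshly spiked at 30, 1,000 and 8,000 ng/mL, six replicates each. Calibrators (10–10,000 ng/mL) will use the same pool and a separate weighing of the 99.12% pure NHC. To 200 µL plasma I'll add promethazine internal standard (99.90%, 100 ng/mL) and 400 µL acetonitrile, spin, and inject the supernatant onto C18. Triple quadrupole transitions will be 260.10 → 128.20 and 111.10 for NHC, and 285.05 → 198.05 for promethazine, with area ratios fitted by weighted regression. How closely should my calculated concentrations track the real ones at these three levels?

Your accuracy depends mainly on whether the calibrators and test samples behave alike. Protein precipitation with an unrelated internal standard works best when analyte and standard have similar recovery and retention. NHC is a polar nucleoside that elutes early, while promethazine is a lipophilic amine, so it won't track NHC's ion suppression well. To bias your results, though, suppression must differ between calibrators and samples. You are using one plasma pool for both, so suppression and recovery should largely cancel.

The usual C18 procedure also assumes that the analyte focuses at the column inlet. Your supernatant is about two-thirds acetonitrile, which can broaden or split an early NHC peak. With an injection of a few microlitres this is usually manageable, and it affects calibrators equally. If the 10 ng/mL peak looks poor, dilute the extract with water or inject less.

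NHC can also degrade in plasma, but freshly spiked samples processed promptly alongside their calibrators have little opportunity for unequal loss. The 0.88% purity shortfall is negligible beside ordinary assay variation and easily corrected, while the separate weighing may contribute a shared offset of roughly 1–2%.

I would expect your calculated concentrations to track the real ones well. As a rough estimate, means should fall within 5–10% of nominal, with CVs below about 10% and the most scatter at 30 ng/mL. All three levels lie inside your calibration range and should meet the usual ±15% limits, which are 25.5–34.5, 850–1,150 and 6,800–9,200 ng/mL. That would establish accuracy in fresh samples of this pool, with individual plasma lots and storage stability to be validated before you move to clinical samples.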